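**Starting counts for platelet recovery**

Five minutes at 95 °C in detergent may not permanently stop the proteins SpyCatcher and SpyTag from bonding. Possibly because SpyCatcher refolds, stored samples can gain joined pairs, and a gel run later credits them to the original reaction.

Likewise, a dose of chitin fragments placed on Medicago roots doesn't stay as applied. Root enzymes shorten the fragments within minutes, so the cells receive less than the experimenter records. Both records go wrong because reactive partners remain together.

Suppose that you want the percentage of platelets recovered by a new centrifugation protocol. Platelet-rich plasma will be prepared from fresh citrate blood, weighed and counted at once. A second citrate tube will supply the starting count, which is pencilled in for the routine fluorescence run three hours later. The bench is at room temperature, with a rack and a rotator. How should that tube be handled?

Here the reference sample is left to age, and an ageing sample loses its initial form. Platelets are the partners that remain together, and clumps are their product. The starting count will fall, and because it is the denominator, recovery will look too good.

Gentle rotation roughly doubles citrate's three-hour loss, to about 30%. A normal donor could look mildly low, and a true recovery of 60% would read about 85%. Magnesium sulfate suffers similarly when rotated, although EDTA does not.

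1. Keep the citrate tube off the rotator.
2. Invert and count it immediately, since even standing costs about 16% in three hours.
3. Treat citrate dilution identically in both counts.
4. If the starting count was delayed, repeat with fresh blood instead of applying an average correction.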